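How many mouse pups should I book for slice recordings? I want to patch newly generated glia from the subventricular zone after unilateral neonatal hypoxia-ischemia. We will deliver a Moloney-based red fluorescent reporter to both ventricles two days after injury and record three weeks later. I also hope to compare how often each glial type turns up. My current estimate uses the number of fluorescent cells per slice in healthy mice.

**Best answer:** Healthy mice will probably overestimate your supply on the injured side. A Moloney vector needs dividing cells, and those within reach of the ventricle are mainly progenitors that hypoxia-ischemia kills acutely. Stem cells survive and multiply, but they are scarce, and a later rebound cannot be infected by virus that has already decayed.

This prediction comes from limited rat evidence, so test it in your strain. Count fluorescent cells in matched sections 48 hours after delivery and calculate R = injured / contralateral. Allow about 1/R times as many injured slices. If R were one third, you would need roughly triple the slices, which may mean more pups. Include hypoxia-only animals to check your comparison side.

Repeat the count at recording age in the region you patch, since the gap may widen. Estimate cell type frequencies from systematically sampled fixed sections, because patched cells are handpicked. For each type, multiply that later R by its injured fraction divided by its contralateral fraction. Only a result above 1 indicates more labeled cells of that type.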